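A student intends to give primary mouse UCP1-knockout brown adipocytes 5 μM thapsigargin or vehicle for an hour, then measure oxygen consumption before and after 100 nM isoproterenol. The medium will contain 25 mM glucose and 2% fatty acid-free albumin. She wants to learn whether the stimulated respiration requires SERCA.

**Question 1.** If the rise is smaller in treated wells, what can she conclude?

**Answer.** Calling it inhibition would mistake a higher starting point for a lower peak. Under these conditions, thapsigargin increases resting oxygen consumption and the stimulated peak holds. The rise shrinks because she subtracts more.

**Question 2.** How should she collect and analyze the readings?

**Answer.** She should record the resting rate (A), inject drug or vehicle during the run, take the rate an hour later (B), and add isoproterenol to obtain the peak (C). She then reports C − A and C − B. A baseline increase reduces only the second, whereas a lowered peak reduces both.

**Question 3.** If C − A matches vehicle, is SERCA ruled out?

**Answer.** No. Respiration added by the drug might replace a SERCA-dependent portion, or the peak might sit at the respiratory ceiling, which parallel FCCP wells test. She needs a verified 72-hour SERCA2 knockdown and, since another isoform could compensate, separate wells with calcium demonstrably buffered by an hour of 20 μM BAPTA-AM. If the response survives both, she should conclude that a major SERCA contribution is unlikely.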